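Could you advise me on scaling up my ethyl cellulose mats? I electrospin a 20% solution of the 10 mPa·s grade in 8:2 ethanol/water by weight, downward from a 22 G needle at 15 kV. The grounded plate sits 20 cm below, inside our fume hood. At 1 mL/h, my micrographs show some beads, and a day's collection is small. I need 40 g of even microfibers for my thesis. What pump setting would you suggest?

Keep your needle and aim for 100–150 mL/h. A modest increase will disappoint you, because this solution clogs more around 10 mL/h and can stay fitful through 60. Check that your pump copes, then sample 30, 60, 100, and 150 mL/h anyway. When the cone disappears up the needle and the jet runs continuously, you have reached the window. You should collect fibers rather than wet spots, and they should be porous, micrometers wide, free of beads, and more even than your present ones. Transfer between rigs is unproven, so image repeat batches before committing.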